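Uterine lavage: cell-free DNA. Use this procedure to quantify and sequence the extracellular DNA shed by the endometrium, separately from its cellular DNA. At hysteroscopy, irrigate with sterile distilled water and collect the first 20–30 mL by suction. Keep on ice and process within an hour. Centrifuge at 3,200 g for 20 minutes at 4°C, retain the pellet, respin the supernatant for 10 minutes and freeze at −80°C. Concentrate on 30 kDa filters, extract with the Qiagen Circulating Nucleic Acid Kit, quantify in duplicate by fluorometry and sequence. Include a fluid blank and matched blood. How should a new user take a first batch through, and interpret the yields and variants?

Let's picture what enters the collection tube: extracellular DNA, shed endometrial cells, leukocytes and some blood, all suspended in distilled water. Our separation depends on those cells staying intact until we spin them down. But water has essentially no osmolarity, against roughly 290 mOsm/kg inside a cell. Red cells burst within seconds, and nucleated cells swell and rupture over minutes, starting in the uterus. Ice doesn't stop osmosis, and we allow up to an hour.

Could the sample's own salts protect them? Even a millilitre of blood and secretions in 25 mL brings us to only about 4% of isotonic. Could the spins rescue us? They will remove surviving cells and nuclei, but nuclei also swell and break at such low ionic strength, and released chromatin fragments stay in the supernatant. The filter then concentrates that DNA, the kit extracts it, and the fluorometer counts it.

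The amounts matter. At about 6 pg per cell, just 10,000 cells releasing their DNA add 60 ng, and a lavage can easily contain far more cells than that. The fluid blank has no cells, so it will look clean. Matched blood identifies germline variants but cannot tell us which compartment the DNA came from.

As written, we would get inflated yields that track cellularity and handling time. Variants could be real, but their fractions would be diluted by normal cells or raised by lysed tumour cells, and agreement with the pellet would be partly built in.

So we should change the irrigant to sterile 0.9% saline before the first batch, agreeing this with the hysteroscopist, since water also risks haemolysis if absorbed. We can then keep the cold handling, both spins, extraction and controls, while recording recovered volume and bloodiness and checking fragment sizes for excess long genomic DNA. Anything already collected in water should be reported as mixed lavage DNA, because adding salt afterwards cannot undo lysis.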